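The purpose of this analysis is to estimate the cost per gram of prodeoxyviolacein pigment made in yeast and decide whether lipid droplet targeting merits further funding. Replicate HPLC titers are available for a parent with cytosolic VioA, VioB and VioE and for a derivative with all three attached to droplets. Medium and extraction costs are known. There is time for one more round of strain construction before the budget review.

The usual calculation would treat the fully anchored strain as the best that targeting can offer, which may seriously overstate the cost. Proteins appear to compete for room on droplets, so one anchored enzyme can outproduce several. The existing strains also cannot distinguish crowding from an enzyme impaired by its tag. Costing will therefore follow these steps.

1. We will prioritize the enzyme with the most oil-seeking substrate, expected to be VioE. If needed, we will compute transfer free energy as solvation in triacylglycerol minus solvation in water, adjusted for ionization at cytosolic pH. Lower values indicate a stronger preference for oil.

2. We will build three strains with one anchor each: VioE directed inward, VioE directed toward the cytosol, and VioA directed toward the cytosol. VioA needs access to soluble tryptophan, so it will not be turned inward. VioB will stay free because anchoring it can lower output. Each anchor will be a hairpin with one arm removed and its proline-containing, positively charged hinge intact, fused at a permissive terminus.

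3. Microscopy will establish localization. Blots of gentle lysates exposed to proteinase K will assess orientation, with outward cargo expected to be digested and inward cargo protected.

4. Fusions that individually beat the parent will be combined and cultured alongside the best single fusion, the parent and the existing triple fusion. Findings on co-anchoring are sparse and inconsistent across labs, so the model will assume no penalty or benefit that we have not measured.

5. We will blot each protein when anchored alone and with partners. A decline, particularly with partial recovery of titer after oleic acid expands the droplets, will point to competition.

6. For every strain, cost per gram will equal process cost per liter divided by grams recovered per liter, including any oleic acid expense.

The funding recommendation will compare the parent with the cheapest verified design, using titers from our own host.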